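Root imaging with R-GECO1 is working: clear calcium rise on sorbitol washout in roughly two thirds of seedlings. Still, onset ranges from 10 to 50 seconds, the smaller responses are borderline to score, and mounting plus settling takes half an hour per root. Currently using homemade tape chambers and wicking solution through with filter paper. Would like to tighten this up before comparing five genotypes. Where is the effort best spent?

Put the effort into solution exchange. Wicking varies the speed and arrival of the osmotic drop, which could explain both the scattered onsets and the weak responses.

Use a fixed-volume channel fed by two gravity reservoirs, with a valve close to the inlet. Start at 1 to 2 ml per minute, aim for exchange within five seconds, and keep flow running during the baseline. Restrain the root with mesh. Add about 1 µM fluorescein to the washout solution so that you can time onset from its arrival at the root.

Next, make four to six chambers and stagger the mounting, letting seedlings settle in a humid box while you image. Keep seedling age, root zone and time in sorbitol fixed.

For the comparison, measure peak ΔF/F0 and area under the curve in every root, which removes the borderline calls. Check that reporter brightness is similar across lines, and run all five genotypes each day in random order.

Try ten wild-type roots first. If dye arrival is tight but onset still varies, the remainder is probably biological, so use that spread to set your sample size. If responses stay marginal, increase the sorbitol step by about 100 mM, staying below a saturating response that could hide genotype differences.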